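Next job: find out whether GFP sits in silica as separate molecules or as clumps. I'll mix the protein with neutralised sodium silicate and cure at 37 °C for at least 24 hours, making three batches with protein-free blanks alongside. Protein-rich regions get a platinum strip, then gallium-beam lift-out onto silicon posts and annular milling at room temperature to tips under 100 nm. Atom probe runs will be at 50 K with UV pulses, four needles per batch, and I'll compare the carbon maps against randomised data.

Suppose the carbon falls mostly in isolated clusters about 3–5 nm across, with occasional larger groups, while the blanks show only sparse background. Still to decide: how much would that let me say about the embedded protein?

We can first sketch what one GFP should look like. It is a barrel roughly 3 nm wide and 4 nm long, containing about 1,200 carbon atoms. After detection losses and overlapping mass peaks, we might recover a few hundred in one compact patch. Sparse blanks, processed the same way, argue strongly against the platinum precursor or handling as the source of such patches.

Could heat during sharpening have made the pattern? Silica conducts heat poorly, but final milling uses small currents, and direct gallium damage is concentrated in the outer skin, especially with a low-voltage finish. More importantly, each protein is caged in rigid silica. Unfolding or even charring would leave most of its carbon in the same cavity. To mislead us, heating would have to break up clumps, move their carbon many nanometres through the matrix and regroup it into protein-sized packets. That is very unlikely.

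Could a cluster hide more than one molecule? Protein and silica evaporate at different fields, which distorts apparent dimensions, so a dimer might pass for a monomer on width alone. That will not plausibly make a large aggregate look like one GFP in both size and carbon content. We can plot carbon counts per cluster and look for a main population compatible with one molecule, with larger groups near multiples of it. The randomised comparison establishes that the clusters are real, while size and counts tell us what they contain.

So we could reasonably say that, in the regions sampled, GFP is mostly dispersed as individual molecules, possibly including some dimers, with occasional small aggregates or close neighbours. Finding this in protein-rich regions, where clumping should be likeliest, strengthens the reading. Twelve tiny needles cannot exclude rare large aggregates elsewhere, and carbon maps do not establish that the protein remains folded or fluorescent.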